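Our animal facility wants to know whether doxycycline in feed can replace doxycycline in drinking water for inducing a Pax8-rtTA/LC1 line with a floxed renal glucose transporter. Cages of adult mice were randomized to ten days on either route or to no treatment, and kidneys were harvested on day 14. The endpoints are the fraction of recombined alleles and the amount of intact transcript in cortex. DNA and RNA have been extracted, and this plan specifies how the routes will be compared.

Use the day 14 samples and compare the routes directly by digital PCR and RT-qPCR.

A longer interval becomes necessary when the question concerns transport. Stable transporter molecules can linger in cortical tubules for weeks after their mRNA has gone, making an early functional defect look too mild. Such work would start from a five-week schedule with a booster and confirmation of cortical protein loss. Both endpoints here are nucleic acids, however. Recombination occurs during induction and the transcript falls soon afterward, so lingering protein cannot distort either measurement.

For each mouse, divide recombined copies by the sum of recombined and unrecombined copies. Expect a ceiling below 100%, because cortex includes cells outside the tubules. Quantify the transcript with an assay inside the floxed region, normalize to stable reference genes, and express it relative to untreated mice as 2^(−ΔΔCt). Estimate the difference between routes with a 95% confidence interval, analyzing expression on the ΔCt scale and treating the cage as the randomized unit. Accept feed if the intervals exclude a shortfall larger than a margin agreed before analysis.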